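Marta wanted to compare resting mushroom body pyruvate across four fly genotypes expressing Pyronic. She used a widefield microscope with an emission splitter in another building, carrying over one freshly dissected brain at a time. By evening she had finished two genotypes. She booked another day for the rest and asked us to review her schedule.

Pyronic's signal arises when pyruvate binding changes its shape and lowers FRET. Differences survive brief cold fixation, so Marta need not image live and confound genotype with collection time. She should dissect all genotypes in PBS at one circadian time, fix for 35 minutes in ice-cold 4% paraformaldehyde, rinse, mount identically and compare background-corrected YFP/CFP by lobe. Higher ratios mean less pyruvate. Published support is narrow, so she should confirm on her microscope that brains bathed in pyruvate before fixation give lower ratios than brains bathed in PBS.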